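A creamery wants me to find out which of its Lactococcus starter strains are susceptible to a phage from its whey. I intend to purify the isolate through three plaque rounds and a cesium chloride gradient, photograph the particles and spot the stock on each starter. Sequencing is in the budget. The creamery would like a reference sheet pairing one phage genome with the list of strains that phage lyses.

That pairing needs a genome count. Picking, banding and uniform photographs can miss a second, dissimilar genome. This is known from one cyanophage stock. Whether it extends to dairy hosts or strictly lytic phages is unknown, so I'll check mine.

I'll sequence nuclease-treated particles from the stock I spot, assemble all clean reads de novo and count genomes with their own terminase and structural genes. Then I'll map back, inspecting unmapped reads and consistently mixed bases. If several genomes emerge, I'll run PCR for each on single-plaque lysates and the uninfected propagation strain. Any plaque with just one marker gets regrown and resequenced.

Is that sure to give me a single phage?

No. Sequencing reveals mixtures within its detection limit, but regrowing a plaque is only the first thing to try. The members may stay together, and lysis wouldn't tell me which was responsible.

If one genome cleanly accounts for the viral reads, the sheet names one phage. If several persist, it lists them all and assigns the lysis results to the stock.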